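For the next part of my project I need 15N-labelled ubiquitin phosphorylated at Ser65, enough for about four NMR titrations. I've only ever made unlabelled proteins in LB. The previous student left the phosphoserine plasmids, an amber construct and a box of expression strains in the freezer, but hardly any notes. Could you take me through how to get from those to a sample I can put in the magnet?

Check whether you can get insect PINK1 first, because phosphorylating ordinary 15N ubiquitin is easier. Express wild type in BL21(DE3) in M9 with 1 g/L 15NH4Cl, then incubate purified protein with Tribolium PINK1 (about 1:100) and 10 mM each ATP and MgCl2 at 25°C until converted. Aim for 5 mg, since four 500 µL samples at 0.2 mM need 3.5 mg.

To use your freezer stocks, sequence the plasmids, confirming TAG at 65 and compatible origins. Choose a ΔserB strain, preferably BL21(DE3) ΔserB, and cotransform freshly. It needs serine, so plain M9 won't work. Test 50 mL first, then grow 2 L in rich medium to OD600 3 to 4 and transfer into buffered minimal medium with 15NH4Cl and about 2 g/L 15N algal hydrolysate. Allow an hour's recovery, then induce with 0.5 mM IPTG overnight at 20°C. If your strain lacks release factor 1 (B95 derivatives), this protocol can put ordinary amino acids at TAG despite good yields. In that case, grow directly in complete labelled medium, induce at OD600 0.6 to 0.8 and express at 37°C, checking a pilot on a Phos-tag gel.

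Purify with phosphatase inhibitors and cleave any tag. For either route, anion exchange at pH 8.5 to 9 with very little salt separates phosphorylated from unmodified protein. Truncation at residue 64 is an extra contaminant with encoding. Confirm the 80 Da gain by intact mass.

Dialyse alongside your binding partner into 20 mM HEPES, 100 mM NaCl, pH 7, and add 5% D2O. Expect extra HSQC peaks, because pSer65 ubiquitin has two slowly exchanging conformations.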